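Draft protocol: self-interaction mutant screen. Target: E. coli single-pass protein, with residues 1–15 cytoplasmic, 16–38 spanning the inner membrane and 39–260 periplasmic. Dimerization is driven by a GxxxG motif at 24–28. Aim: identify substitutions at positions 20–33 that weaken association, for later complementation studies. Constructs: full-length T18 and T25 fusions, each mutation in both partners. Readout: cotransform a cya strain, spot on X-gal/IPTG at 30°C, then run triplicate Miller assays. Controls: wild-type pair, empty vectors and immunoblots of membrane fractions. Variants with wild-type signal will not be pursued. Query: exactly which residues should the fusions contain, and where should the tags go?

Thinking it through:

T18 and T25 must meet in the cytoplasm to make cAMP, so both belong on the N terminus. Tags after residue 260 would be on the wrong side of the membrane. An N-terminal tag should generally be tolerated by this kind of membrane anchor, and your wild-type pair and membrane blots would expose a gross failure. The periplasmic domain might contribute contacts, but you say the motif drives dimerization, and full-length protein suits the later complementation, so I see no reason to truncate it.

What concerns me more is whether weaker association will give fewer Miller units. The fusions are expressed from multicopy plasmids and confined to a membrane, where high local concentration can keep a weakened pair together. In the standard vectors, cAMP also stimulates the lac promoters driving the fusions, and the reporter eventually saturates. A useful mutant could therefore give wild-type signal and be discarded. Soluble tags from empty vectors would not reveal this, and neither would a normal blot. I consider that a real risk for moderate defects, though less so for severe ones.

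The same feedback affects your expression control. A stable mutant that associates poorly makes less cAMP and hence less fusion protein, so it could be misread as unstable.

I would confidently build T25 and T18 followed by a short flexible linker and residues 1 to 260, ending at the native stop, using pKT25 and pUT18C. Before screening, test a motif disruption such as G24I with G28I, alongside a milder change such as G24A, and choose an IPTG level at which wild type is below its plateau and the disrupted pair is clearly lower. If you cannot separate them, do not discard variants for having wild-type signal. For the immunoblots, grow parallel cultures with added cAMP so that abundance no longer depends on interaction.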